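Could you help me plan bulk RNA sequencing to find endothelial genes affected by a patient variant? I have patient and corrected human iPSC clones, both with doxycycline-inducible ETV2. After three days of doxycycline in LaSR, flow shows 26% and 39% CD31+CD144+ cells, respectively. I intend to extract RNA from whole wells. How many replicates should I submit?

Fix purity before choosing replicate numbers, or differing cell mixtures will masquerade as variant effects. LaSR can give poor ETV2 conversion, and its insulin is one likely contributor. Seed both clones at 100,000–300,000 cells/cm², then give the nearly confluent cultures three days in plain, insulin-free DMEM/F12 with only 1 µg/mL doxycycline. Tolerate the cell loss and expand afterward in endothelial medium. Experience varies across labs, so check against LaSR by flow in each clone. Sequence independent differentiations once both are similarly pure, ideally above 90%.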